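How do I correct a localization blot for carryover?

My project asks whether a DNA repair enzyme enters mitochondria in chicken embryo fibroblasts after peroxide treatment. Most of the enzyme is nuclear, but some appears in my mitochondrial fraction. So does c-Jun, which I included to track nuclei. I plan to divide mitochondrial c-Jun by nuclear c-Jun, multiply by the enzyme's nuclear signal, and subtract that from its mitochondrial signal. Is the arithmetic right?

Replace c-Jun with histone H3 before calculating anything. Your subtraction assumes that all the c-Jun in the pellet came from nuclei. Yet c-Jun and Jun-D are mitochondrial residents in some human cells, including HepG2, where they turn up in H3-negative fractions. You could therefore subtract away a real result. There is no established resident share to correct for, and whether chicken fibroblasts behave this way is something you would need to check against H3.

Here is how I would redo the experiment.

1. Homogenize treated and untreated cells gently. Spin at about 720 × g for 7 minutes and save the pellets as your nuclear samples.
2. Transfer just the top 70% of each supernatant and spin at 10,000 × g for 12 minutes. Keep both the mitochondrial pellet and the cytosolic supernatant.
3. Load matching amounts of protein, around 15–20 µg. To retain H3, which runs near 17 kDa, leave the dye front in the gel and choose a 0.2 µm membrane.
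4. Detect H3, VDAC1 and tubulin with antibodies that recognize the chicken proteins. Do not fall back on CREB, STAT3, RelA, MEF2D, estrogen receptor beta or the glucocorticoid receptor, which have all been reported in mitochondria.
5. Look at the nuclear lanes first. Unless H3 is strong there, an empty mitochondrial lane tells you nothing.
6. Keep preparations with enriched VDAC1, weak tubulin and no more than a hint of H3 on a long exposure. A c-Jun band does not disqualify them. Where H3 is clear, add another slow spin or use milder homogenization.

Passing this check does not prove that your enzyme is inside mitochondria, because endoplasmic reticulum and other organelles can pellet alongside them. That claim needs independent support, for example immunogold particle counts over mitochondria compared with a secondary-only control.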